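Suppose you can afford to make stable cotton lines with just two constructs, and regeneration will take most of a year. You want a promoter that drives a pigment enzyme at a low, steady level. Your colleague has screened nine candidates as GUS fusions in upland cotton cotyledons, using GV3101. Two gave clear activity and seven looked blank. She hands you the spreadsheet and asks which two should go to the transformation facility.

Hold the order, because the gentle promoter you want may be among those blanks. In cotton cotyledons, LBA4404 gives around tenfold more activity than GV3101 and fourfold more than EHA105. So rescreen all nine in LBA4404, subtract a promoterless control in that strain, and then choose. The multipliers are tentative, and repeating one GV3101 sample alongside will check the gain.

Now, LBA4404 also turns up wound-responsive transcription, as does Silwet L-77. If a finalist carries wound motifs, confirm it using EHA105 with 0.01% Tween 20 before spending your year.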